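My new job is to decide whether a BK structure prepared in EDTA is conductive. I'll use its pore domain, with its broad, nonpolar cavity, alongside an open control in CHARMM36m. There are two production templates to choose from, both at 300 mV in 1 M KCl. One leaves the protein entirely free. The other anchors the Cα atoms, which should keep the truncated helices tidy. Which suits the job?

The second template buys tidiness by removing motions. That is harmless only if the measured property is independent of them. Otherwise my setup supplies the answer.

Here, current depends on hydration, and hydration depends on whether the inner helices can pack closer and face their hydrophobic residues inward. Anchored Cα atoms prevent that, whatever the side chains do. I'd get a wet cavity and could mistake a closed channel for an open one.

I'll take the free template, so that production isn't biased toward conduction. Each structure first gets 50 ns with its backbone held while water enters, then a minimum of 200 ns released at zero voltage, until water count and helix spacing plateau. After confirming an intact tetramer, with any shrinkage small, repeatable and absent from the control, I'll run eight unrestrained 1 µs replicas apiece and compare both hydration and current.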